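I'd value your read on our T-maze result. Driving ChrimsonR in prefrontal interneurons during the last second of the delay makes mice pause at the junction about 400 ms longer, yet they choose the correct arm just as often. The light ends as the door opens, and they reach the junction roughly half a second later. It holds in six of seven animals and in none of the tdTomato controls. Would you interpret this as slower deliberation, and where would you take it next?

I wouldn't call it deliberation yet. The effect looks real, but my first suspicion is that prefrontal cortex is still recovering when the mice reach the junction. Strong interneuron drive with ChrimsonR, especially with fast trains such as 40 Hz, can suppress activity beyond the light, possibly for that half second. They may simply wait until the circuit is working again, which would also preserve accuracy.

I'd take it forward in this order:

1. Record during your exact train and measure when firing returns to baseline. If recovery takes hundreds of milliseconds, find the lowest pulse rate that still silences, reducing power too if needed, and see whether the pause survives once recovery is prompt. About 10 Hz with 2 ms pulses can suffice in strongly expressing motor cortex, but your area may differ, so check for spiking between pulses.
2. Keep the train at one second, but end it 0, 0.5, 1 and 2 s before the door opens, lengthening the delay for all trials if needed. A pause that fades in step with neural recovery suggests carryover, while one that persists beyond it suggests disrupted memory or planning.
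3. Add forced-choice trials with one arm blocked. The same pause with nothing to decide points to a motor or arousal effect.
4. Score your existing videos for stem speed and head sweeps. Extra looking between arms supports deliberation, whereas standing still does not.

You can do the video analysis today, and check whether faster arrivals pause longer, as carryover predicts. For now, I'd report that late-delay inhibition increases choice latency without a detectable change in accuracy.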